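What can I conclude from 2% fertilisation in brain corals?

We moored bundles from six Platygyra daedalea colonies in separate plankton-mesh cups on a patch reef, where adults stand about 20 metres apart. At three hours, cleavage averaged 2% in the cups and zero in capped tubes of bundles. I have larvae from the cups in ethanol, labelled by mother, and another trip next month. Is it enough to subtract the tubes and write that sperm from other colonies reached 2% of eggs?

Get those preserved larvae genotyped alongside their mothers before you write that sentence. Platygyra can fertilise its own eggs, and every cup contained the mother's sperm. Your subtraction gives 2% even if the true contribution of other colonies is nothing.

Blank tubes cannot settle this. Self-compatibility may vary between colonies, and selfing that is barely detectable at three hours can be obvious by six. The evidence for that delay is slim, and it may not explain your blanks, but you can look for it next month.

On that trip, keep the mothers separate again, and biopsy them and every gravid neighbour. Write down when each spawns, since only colonies spawning together are likely mates. Match every cup with a capped tube from the same mother, plus washed eggs without sperm to reveal parthenogenesis. Record cleavage stages at both three and six hours. Platygyra first divides one to two hours after fertilisation, so fresh two-cell embryos at six hours, long after isolation from outside sperm, point to late selfing. Pick out embryos by four cells, before they break apart easily, and grow them for about 36 hours.

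For both batches, type larvae and adults at several hundred filtered SNPs. Compare paternity calls from CERVUS and COLONY, allowing selfing, the mother as father, typing errors and unsampled sires. Test your settings on known crosses.

Then check the calls directly. A selfed larva has only its mother's alleles and stays heterozygous at about half the loci where she is. A clone stays heterozygous at nearly all, and an outcrossed larva has alleles she lacks. You cannot easily rule out sperm-triggered meiotic parthenogenesis.

Your answer is 2% multiplied by the proportion of typed larvae that are outcrossed. Should none of n qualify, put that proportion's 95% ceiling near 3/n, noting that having only six mothers makes this optimistic. Without genotypes, write "at most 2% outcrossed, and possibly all selfed".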